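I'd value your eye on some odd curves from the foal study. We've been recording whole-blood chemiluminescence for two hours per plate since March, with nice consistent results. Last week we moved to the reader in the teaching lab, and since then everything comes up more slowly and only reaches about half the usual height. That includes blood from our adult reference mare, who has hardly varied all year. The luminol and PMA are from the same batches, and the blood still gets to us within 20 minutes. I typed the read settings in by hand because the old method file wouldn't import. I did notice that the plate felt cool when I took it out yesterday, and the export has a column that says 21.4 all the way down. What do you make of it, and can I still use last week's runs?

The reader's heating was almost certainly off. That 21.4 looks like the chamber temperature, and the setting was probably missed when you retyped the method. The oxidative burst is slower and weaker at room temperature, which fits the cool plate and your reference mare's drop.

Set it to 37 °C, or whatever your old method used, allow 20 to 30 minutes to warm up, and prewarm the plate and buffer. Check that this reader actually has a heater and that the setting is saved, since other users may switch it off. Then run the mare, ideally splitting one sample between both readers. If her timing recovers but the height doesn't, compare gain, integration time, read height and plate type. Light units differ between instruments, so some difference may remain. If it can't heat, go back to the old reader or borrow one that can.

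I wouldn't pool last week's runs with the rest or rescale them using the mare, because temperature changes the curve's shape and foal cells may not be affected as hers are. Comparisons within a plate may still be useful as exploratory results, labelled with the temperature.

Resample those foals soon if their age windows allow, as stored blood won't do. Otherwise, treat those time points as missing in the main analysis, and check the temperature column on each future export.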